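In young rats imaged by T2-weighted MRI at 7T, the pulp horns of sound molars are almost always bright, despite having no CD43- or CD68-positive inflammatory cells. Horns under moderate caries look similar but contain some of these cells. Reading a bright horn as pulpitis would therefore mislabel nearly every healthy molar. The cause isn't established: cusp wear may raise water content, or young horns may be naturally water-rich. The following approach is workable either way, though its diagnostic accuracy isn't established.

1. Stage lesions independently by micro-CT as moderate (middle-third dentin), deep (inner-third dentin) or exposing the pulp.

2. Scan carious and same-age sound teeth with identical settings. A repetition time of 3500 ms, an echo time of 36 ms and 0.3 mm slices are workable.

3. Report brightness confined to the horn as nondiagnostic, since it neither establishes nor excludes pulpitis.

4. Judge how far brightness spreads compared with the sound teeth. Under deep unexposed lesions, expect a wider bright area in the coronal pulp and more inflammatory cells. This is a visual judgment without a validated cutoff. Do not rely on peak pulp signal normalized to the deep masseter muscle to separate unexposed lesions from sound teeth.

5. Do not read darkening around an exposure as recovery. Normalized peak signal falls there, and the dark zone coincides with dense inflammatory cells. Reduced free water is a possible explanation, but air, debris or lost tissue may contribute. Inflammation extends beyond the dark zone, so its edge does not mark healthy pulp. An uninflamed root canal can also give no signal, possibly because it is thinner than the slice.

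These patterns apply to one caries model in male Sprague-Dawley rats aged six to ten weeks, although sound horns are already bright at four weeks. Transfer to other rats, other scanners or human teeth isn't established.

In another system, first score scans of same-age sound and carious teeth blind to group. Stain a few sound teeth for CD43 and CD68, with a deeply carious tooth as a positive control. If sound horns are bright and uninflamed, treat horn-only brightness as nondiagnostic. Otherwise, validate brightness against histology before using it as a marker. This check shows whether the problem is present, but not why.

The usual reading of brightness as inflammation is right when it extends well beyond the normal horn under a deep unexposed lesion. To locate inflammation under deep lesions or exposures, use the MRI pattern with micro-CT and same-age controls. To detect early pulpitis or grade severity, use histology.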